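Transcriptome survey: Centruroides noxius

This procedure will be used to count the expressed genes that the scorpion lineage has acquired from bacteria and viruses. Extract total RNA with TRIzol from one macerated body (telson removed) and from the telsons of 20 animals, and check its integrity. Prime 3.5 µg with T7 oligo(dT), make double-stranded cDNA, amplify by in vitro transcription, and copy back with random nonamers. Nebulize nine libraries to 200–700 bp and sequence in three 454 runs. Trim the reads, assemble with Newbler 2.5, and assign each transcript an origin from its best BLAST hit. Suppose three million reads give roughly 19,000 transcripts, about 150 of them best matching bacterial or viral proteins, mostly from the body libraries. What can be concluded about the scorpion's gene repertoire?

The RNA entering this procedure comes from everything in the macerated body, including gut bacteria, intracellular symbionts, viruses and the remains of prey. TRIzol recovers all of it. Oligo(dT) priming disfavors bacterial RNA but does not exclude it, because abundant transcripts can prime at A-rich stretches, and many RNA viruses are themselves polyadenylated. Amplification, fragmentation and assembly then treat these molecules like scorpion transcripts. No step records whether a sequence came from a scorpion chromosome.

Little carryover is needed. The 150 hits are about 0.8% of the transcripts, and at roughly ten reads each they would require only 0.05% of the reads. Resident microbes could easily supply that. The concentration of hits in body libraries, which include the gut, fits this explanation, although it does not prove it.

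The final assignment adds another ambiguity. A best BLAST hit measures similarity to whatever the database contains, so a short or divergent native transcript can match a microbial protein when close arachnid sequences are missing. A truly transferred gene and a symbiont's gene can also give identical hits.

The result therefore shows about 150 transcripts resembling bacterial or viral sequences in the sampled material, and gives no count of genes acquired by the scorpion. Many, probably most, come from associated organisms or misassignment, and the true number among them could be zero. Establishing a transfer requires genomic reads or junction PCR linking the candidate to scorpion DNA, its presence across individuals, and a phylogeny placing it within a microbial group. Spliceosomal introns would add support.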